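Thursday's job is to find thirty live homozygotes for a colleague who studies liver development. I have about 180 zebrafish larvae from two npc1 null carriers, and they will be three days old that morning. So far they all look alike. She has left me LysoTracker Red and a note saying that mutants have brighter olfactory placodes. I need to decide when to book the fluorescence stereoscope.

I must leave two hours in dye-free water between staining and picking. Straight out of the dye, mutants are only slightly brighter, and I would collect plenty of siblings. With time, sibling placodes fade while mutant ones hold their signal.

I will stain at nine with 1 µM dye, rinse three times at ten, and keep the dish dark at 28.5°C. That puts my booking just after noon. Once wild types stained alongside have dimmed, I will take the larvae whose placodes still shine, expecting around forty-five.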